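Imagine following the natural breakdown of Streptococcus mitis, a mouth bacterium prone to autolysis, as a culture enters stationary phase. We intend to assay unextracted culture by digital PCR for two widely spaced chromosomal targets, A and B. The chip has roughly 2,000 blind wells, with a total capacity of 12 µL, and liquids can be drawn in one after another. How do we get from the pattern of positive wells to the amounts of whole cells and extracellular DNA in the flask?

Begin with what enters a well. A whole cell, or a chain of cells, delivers A and B together, whereas fragmented DNA mostly delivers them separately. Let c be the mean number of cellular units per well, and a and b the means for the free targets.

With random loading, the fraction of wells lacking A is P = exp(−c − a), the fraction lacking B is Q = exp(−c − b), and the fraction lacking both is Z = exp(−c − a − b). It follows that c = ln[Z/(PQ)], a = ln(Q/Z) and b = ln(P/Z).

These values describe the sample at the moment it is divided among wells. A cell that bursts earlier, and whose targets separate, is subtracted from c and added to a and b. The equations cannot tell whether it burst in the flask or in the reaction tube.

That makes the customary premix a risk. PCR reagents lyse Neisseria gonorrhoeae, and a lysis-prone streptococcus could conceivably suffer likewise, exaggerating the breakdown we want to measure. Working faster trims the exposure, but avoiding it before partitioning requires the cells to reach the wells ahead of the reagents. A procedure that serves for gonococci gives us a starting point.

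1. Bring the culture to about 100 CFU/µL in fresh medium.
2. Load 2.5 µL by itself, which supplies roughly one CFU per eight wells.
3. Add 8 µL of mix comprising 5 µL of 2x master mix, primers, probes, BSA, Tween-20 and additional polymerase.
4. Seal with oil without delay, hold at 95°C for 10 minutes, and cycle.
5. Assay supernatant (1,000 × g, 15 minutes) as the reference for free DNA.

The algebra does not say whether a brief premix breaks enough cells to make this order more accurate. Run replicates of one culture both ways at matched input, looking for lower c or higher a and b after premixing. Unless the two agree, use only cells-first chips for the stationary-phase series.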